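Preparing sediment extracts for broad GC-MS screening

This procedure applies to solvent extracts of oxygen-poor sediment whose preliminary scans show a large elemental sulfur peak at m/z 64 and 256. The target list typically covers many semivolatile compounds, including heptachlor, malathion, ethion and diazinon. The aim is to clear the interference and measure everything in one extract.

Those four pesticides appear in EPA Method 3660B's warning about copper, but the warning concerns fine powder. With coarse granules, expect roughly 85–90% recovery from solvent. Switching to tetrabutylammonium sulfite adds work and can lose about half of some other compounds.

1. Select high-purity, 10–40 mesh copper granules. Their smaller surface area probably explains their gentleness.
2. Activate them with concentrated hydrochloric acid to strip oxide.
3. Rinse three times each with ultrapure water, methanol and dichloromethane, in that order, to remove acid and then water.
4. Add half-teaspoon portions until fresh copper stays bright, so that the dose matches the sulfur.
5. Refrigerate overnight. Add more if darkening continues, because that signals remaining sulfur.
6. Run a treated blank, since cleanup can introduce plasticizers.
7. Test triplicate spiked extracts, because the evidence is limited to clean solvent. Recovery is 100 × treated response / untreated response, after normalizing to an internal standard added after cleanup and subtracting native amounts. Confirm that the sulfur peak has gone.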